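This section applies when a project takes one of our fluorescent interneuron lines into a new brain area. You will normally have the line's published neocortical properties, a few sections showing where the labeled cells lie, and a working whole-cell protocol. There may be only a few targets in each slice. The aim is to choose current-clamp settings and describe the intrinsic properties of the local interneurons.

1. Map the label before predicting anything. Compare its density and layers with a broad Cre reporter or immunostaining. A transgene can select different subsets in different regions, so scarce or displaced cells may be another type altogether. Widening the neocortical ranges does not allow for that. G42, for instance, marks fast-spiking cells in neocortex but adapting cells in piriform cortex, with roughly 450 MΩ resistance, 1 ms spikes and a 70 Hz maximum rate.

2. Measure resistance with a small pulse and calculate steps as ΔI = ΔV/R. At 450 MΩ, use 5–10 pA increments for passive measurements and about 10 pA near rheobase, because coarse steps skip most of the subthreshold range. Sample at 20 kHz for 1 ms spikes and faster for narrow ones.

3. Patch labeled neocortical cells in the same slices. If they behave normally, poor tissue or technique is unlikely to explain unusual cells in the new area.

4. Record local cells from the broad Cre line. They show how the intended class behaves in this region.

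5. Measure resistance, time constant, rheobase, spike half-width, maximum rate, last/first interspike interval ratio, sag and interval variability. Convert each to z = (value − pooled mean)/pooled standard deviation so that units do not dominate, then cluster with Ward's method. Reporter cells that form their own cluster should not represent the class.

6. Stain for the expected marker, because fluorescence alone does not establish it. For general piriform parvalbumin cells, choose PV-Cre.

Sparse labeling is a warning and does not prove a change of type. The somatostatin line GIN is sparse in piriform cortex yet remains regular-spiking. The G42 figures have limited support, all from young mice, so check them with pilot recordings at your working age.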